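Does a brain region that responds to valuable choices necessarily encode value? People are also more confident about such choices, and activity in the ventromedial prefrontal cortex follows confidence too. A regression containing only value can therefore overstate its effect.

In general, an estimate reflects both its own cause and any omitted influence that it can imitate.

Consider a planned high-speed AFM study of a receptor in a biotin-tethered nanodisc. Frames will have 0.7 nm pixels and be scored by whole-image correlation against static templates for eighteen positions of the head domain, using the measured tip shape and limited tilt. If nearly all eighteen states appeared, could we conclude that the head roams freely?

The analysis offers shape change as an explanation but excludes movement during recording, so the first can inherit the effects of the second. Head position stands where value stood, and rocking between scan lines replaces confidence. Rocking distorts the outline, and templates with misplaced heads can fit it best, even with the correct tip. The spread could therefore overstate flexibility, and would not establish free roaming.

Confidence can be rated, but this motion must be simulated. Render training images line by line, displacing each line from the initial pose with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane. Increase these if real frames look rougher. Train a classifier and denoiser with clean partners as targets, assign states, and then obtain orientation by fitting only the assigned structure to each denoised frame.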